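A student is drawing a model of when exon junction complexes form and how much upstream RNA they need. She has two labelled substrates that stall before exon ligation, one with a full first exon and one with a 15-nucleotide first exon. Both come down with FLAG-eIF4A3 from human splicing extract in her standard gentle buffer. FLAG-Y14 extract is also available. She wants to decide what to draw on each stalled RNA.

1. Most people would first draw a deposited complex on both. Why is that unsafe?

Gentle buffer also preserves eIF4A3 that is merely recruited to spliceosomes.

2. What should she do before drawing?

She should repeat with each bait, adding 1% Empigen BB throughout binding and washing to half of each reaction. Only resistant signal, expected on the full exon, supports deposition.

3. Will Y14 need crosslinking, given that it binds RNA indirectly?

It will not. MAGOH–Y14 locks eIF4A3 around RNA, and the whole clamp withstands Empigen.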